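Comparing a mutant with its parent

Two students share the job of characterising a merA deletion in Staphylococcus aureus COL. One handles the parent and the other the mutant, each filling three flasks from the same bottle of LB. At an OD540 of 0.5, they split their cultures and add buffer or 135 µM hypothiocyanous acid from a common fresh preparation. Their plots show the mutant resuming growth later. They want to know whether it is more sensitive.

The customary analysis compares delays at equal doses, and its weakness is that equal doses need not have equal effects in different media. COL is more sensitive to this oxidant in LB than in supplemented RPMI, contrary to what quenching by rich broth would suggest. A parent grown in RPMI could therefore appear hardier than a mutant grown in LB without any contribution from the deletion.

Here, one bottle supplied every flask. The medium cannot account for the gap, and the customary analysis stands.

Plot log OD against time and select a threshold that all cultures cross during exponential growth after treatment. For each culture, subtract the crossing time of the buffer half from that of the treated half. This gives three delays per strain. Report the difference between the strain means with its confidence interval, and check that the untreated growth rates are similar. A reliably longer delay means that the mutant is more sensitive under these conditions. Complementation can then tie the effect to *merA*. No second medium is needed to answer the students' question.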